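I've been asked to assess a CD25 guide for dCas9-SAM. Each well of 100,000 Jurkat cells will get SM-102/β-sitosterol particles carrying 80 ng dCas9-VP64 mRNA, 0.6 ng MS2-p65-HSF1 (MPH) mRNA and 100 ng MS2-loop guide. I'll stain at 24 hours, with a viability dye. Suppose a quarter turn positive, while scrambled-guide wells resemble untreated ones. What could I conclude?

Dying cells bind antibody indiscriminately, but the dye lets me gate them out.

I am also judging specificity with a component supplied from outside. When such a component greatly outnumbers the partner that directs it, it can act where it was never sent. Surplus MPH can switch on a promoter without a targeting guide, possibly because the guide's loops are already full, and so make a useless guide look good.

That needs a surplus, though. Do I have one? My amounts work out to 0.8 : 0.006 : 1, essentially the proportion that gives little background at CD25 in these cells with these particles. The scrambled wells get the same MPH, so anything it did unguided would show there too.

I could therefore take the result at face value: the guide activates CD25. I'll run the plan as written and report the targeting percentage minus the scrambled one.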